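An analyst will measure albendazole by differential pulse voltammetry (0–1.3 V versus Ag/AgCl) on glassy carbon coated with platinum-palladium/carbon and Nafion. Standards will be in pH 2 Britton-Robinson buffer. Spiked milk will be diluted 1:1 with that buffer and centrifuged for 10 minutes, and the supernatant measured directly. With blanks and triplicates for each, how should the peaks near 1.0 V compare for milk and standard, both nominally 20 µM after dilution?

In the standard, an albendazole molecule sits at pH 2, where it is mostly protonated and reasonably soluble. On reaching the electrode, the cation is taken up by the negatively charged Nafion and oxidized at its sulfur atom.

In milk, it starts near pH 6.7 as a neutral, poorly soluble, lipophilic molecule, and begins associating with fat globules and proteins. Adding buffer does not restore the conditions of the standard. Ordinary Britton-Robinson buffer contains only about 0.04 M of each acid, while milk is strongly buffered by casein, phosphate and citrate. The mixture will probably settle at roughly pH 5, leaving the drug mostly neutral. During centrifugation, some therefore leaves with the cream and any precipitated casein.

The molecules that remain reach the electrode alongside whey proteins, residual casein and fat, and abundant calcium and potassium. Some are still bound, and the free ones have largely lost the charge that favoured entry into Nafion. Meanwhile, protein adsorbs onto the coating and obstructs access. These effects would have to be slight for the peaks to agree, but protein remains at grams per litre against only about 5 mg/l of drug. Milk blanks can correct for background current, but cannot reveal this lost sensitivity.

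The milk peak should therefore be much smaller and broader than the standard's, probably shifted in potential, and possibly indistinguishable from background. Buffer calibration would underestimate the concentration. The analyst should extract the drug and precipitate protein with acetonitrile, remove fat and solvent, and redissolve the extract at a measured pH of 2. Quantification should use matrix-matched standards or standard additions. Spiking before and after extraction separates drug loss from signal suppression, and rerunning a standard after milk reveals fouling.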